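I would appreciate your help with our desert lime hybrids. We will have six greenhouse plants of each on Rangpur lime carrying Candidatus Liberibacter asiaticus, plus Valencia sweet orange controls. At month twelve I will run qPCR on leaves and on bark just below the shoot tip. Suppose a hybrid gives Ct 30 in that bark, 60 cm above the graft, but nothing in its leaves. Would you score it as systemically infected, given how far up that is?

No, I would keep it. On infected Rangpur lime, some Oceanian hybrids test positive right to the stem tip, yet have negative leaves, negative regrowth and budwood that does not transmit. qPCR counts DNA from live and dead cells alike, and whether these signals represent bacteria that died after arriving or live patches in the stem is unsettled.

First, confirm rootstock infection and resample that shoot, taking bark, midribs and young flush. Extract 0.3 g of bark and 0.5 g of midribs separately, and run 16S qPCR on 100 ng of DNA beside Valencia and uninfected controls. A Ct up to 34 is positive, one above 36 is negative, and anything between is suspect. Repeatably positive leaves would rule out full resistance.

With the leaves still negative, continue sampling them through month 24. Graft two 3–5 cm tips onto healthy sweet orange, tip-prune the recipients after three months, and assay 4–6 leaves at 12 and 24 months. Only at the end should you cut the hybrid to 5 cm above the union, testing 5–10 new leaves 30 days later.

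Advance the hybrid as resistant when all three tests are negative and the Valencia equivalents are positive.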